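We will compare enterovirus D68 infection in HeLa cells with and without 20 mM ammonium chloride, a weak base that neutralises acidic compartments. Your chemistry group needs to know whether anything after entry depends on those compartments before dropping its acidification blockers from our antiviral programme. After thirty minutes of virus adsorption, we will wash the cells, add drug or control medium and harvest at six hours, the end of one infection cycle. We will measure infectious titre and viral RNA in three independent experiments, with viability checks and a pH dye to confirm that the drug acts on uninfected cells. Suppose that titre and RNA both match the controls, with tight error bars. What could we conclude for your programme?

Matching titres would mean little if we were only recovering leftover inoculum. Washing reduces that contribution, though, and a productive cycle should rise well above it, so this is unlikely to be the main difficulty. Toxicity is covered by the viability checks and would usually lower yield anyway. Thirty minutes of adsorption may leave some entry unfinished, but blocking that would also lower yield, so it would hardly explain a match.

What matters more is whether the compartments stay neutral when the virus might need them. Ammonia crosses membranes and takes up protons, but the proton pumps keep running. The resulting pH is a balance between the two, and it can drift back down over hours as cells adjust. A rise from pH 5 to 6 removes nine tenths of the free protons and could extinguish much of a dye's signal, yet it leaves the compartment distinctly acidic. If a viral step needs only mild or brief acidity, it could still run to completion, giving a normal yield.

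Our dye check also looks at uninfected cells. Enteroviruses extensively rebuild intracellular membranes, and the compartments present during assembly and maturation, roughly three to five hours in, may not exist in those controls. By then the drug will have been present for hours, leaving time for acidity to recover. Tight error bars would show that the outcome is reproducible, without showing that these compartments were neutralised. Our chemists' blockers might act more strongly or for longer, particularly if they inhibit the pump.

We could conclude only that ammonium chloride, given on this schedule, does not change six-hour yield. I am confident that this would not justify dropping the compounds, although a later requirement for acid remains uncertain. Before deciding, we should add a pump inhibitor such as bafilomycin A1 at staggered times after entry, including around three hours, and measure compartment pH quantitatively in infected cells through to harvest. Unchanged titres under sustained neutralisation would support dropping them.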